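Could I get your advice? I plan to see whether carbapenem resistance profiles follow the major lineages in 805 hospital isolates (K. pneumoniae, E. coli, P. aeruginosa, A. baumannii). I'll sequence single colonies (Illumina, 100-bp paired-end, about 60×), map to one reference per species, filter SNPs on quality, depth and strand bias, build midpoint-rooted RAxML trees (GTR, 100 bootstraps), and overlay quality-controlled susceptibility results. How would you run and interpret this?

Let's start with what could fool us. If the tree wrongly separated close relatives, one resistant clone could look like several unrelated ones. For that to change our answer, isolates would have to jump between major lineages. Those typically differ by thousands to tens of thousands of SNPs, and filtered 60× data leave far fewer errors than that. Recombination can distort branch lengths and deep branching order, and midpoint rooting can misplace the root, but neither is likely to scatter a clone across the tree. Agreement with sequence types gives us an easy check.

Next, we should consider what the references leave out. Carbapenemase genes often sit on mobile elements that won't map. That limits our explanation of resistance, but the comparison survives because we measure susceptibility independently.

So we can run this as planned, with one tree per species. We define well-supported major clades before looking at phenotypes, overlay the MICs and resistance categories, and test the association within each species, noting repeat patients and outbreak clusters so that one expansion isn't counted as many independent events. Assembling the same reads lets us add carbapenemases and porin defects.

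If a profile concentrates in a clade, we read that as lineage association, consistent with clonal spread. If it appears across well-separated clades, we accept the scatter as real, pointing to gene transfer or repeated mutation. We should expect some of both, with resistant clones alongside profiles shared between lineages. Claims about direct transmission would need finer, recombination-masked analysis and patient data.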